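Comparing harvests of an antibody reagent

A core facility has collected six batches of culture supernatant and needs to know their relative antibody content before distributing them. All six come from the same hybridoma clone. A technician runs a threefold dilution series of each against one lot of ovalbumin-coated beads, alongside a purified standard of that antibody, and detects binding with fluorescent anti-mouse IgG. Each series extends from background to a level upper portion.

The choice of summary depends on whether curve height carries information. Polyclonal plasma samples can plateau at very different heights on antigen beads. Their individual EC50s then omit much of what distinguishes them, and the area under the curve or a fixed-dilution signal may rank them better.

These batches, however, contain a single monoclonal antibody. Each is effectively a different dilution of the same reagent, so all approach the same maximum, and concentration moves the curve sideways. The conventional EC50 analysis is appropriate.

Subtract background and fit

signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope),

where d is the reciprocal dilution. Share Top, Bottom and slope across the batches and the standard, and inspect the residuals as in any parallel-curve assay. Divide each batch's EC50 by that of the standard, then multiply by the standard's undiluted concentration. A batch that can be diluted twice as far before reaching the midpoint contains about twice as much active antibody. Readings on the upper plateau are saturated here and cannot distinguish the harvests.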